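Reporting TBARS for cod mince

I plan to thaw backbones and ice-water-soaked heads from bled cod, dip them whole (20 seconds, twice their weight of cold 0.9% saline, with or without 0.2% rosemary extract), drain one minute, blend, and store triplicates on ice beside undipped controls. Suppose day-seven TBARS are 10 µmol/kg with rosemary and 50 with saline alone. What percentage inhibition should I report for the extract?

Let's imagine our percentage proved misleading despite tidy controls, and work backwards. Could the dip have removed haemoglobin, leaving us to credit rosemary for a rinse? Some will wash off, but both dipped groups get the same saline, volume, time and drainage. The extract would have to cause much greater removal from whole pieces in twenty seconds to explain a fivefold difference, which is unlikely. The undipped controls show us the rinsing effect separately, and the earlier soaking of the heads applies to both arms.

What could those controls miss? Rosemary carried into the assay might suppress oxidation during heating with thiobarbituric acid. If the pieces retain roughly 5% of their weight as dip, we have about 100 mg of extract per kilogram. That is a plausible antioxidant dose throughout a week on ice. For the result to be an assay artefact, most of the saline signal would have to form during analysis, which is unlikely when we heat a filtered acid extract with most lipid and haem protein removed.

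So we use saline as the matched control and calculate 100 × (50 − 10)/50. We report 80% inhibition of TBARS at day seven on ice for the 0.2% rosemary dip relative to saline alone, giving both concentrations and calculating heads and backbones separately if they were minced separately.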